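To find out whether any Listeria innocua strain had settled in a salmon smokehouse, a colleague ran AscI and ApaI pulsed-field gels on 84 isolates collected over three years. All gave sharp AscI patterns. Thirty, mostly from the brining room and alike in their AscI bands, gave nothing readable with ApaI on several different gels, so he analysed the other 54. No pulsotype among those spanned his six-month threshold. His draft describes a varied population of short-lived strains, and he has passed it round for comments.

The thirty omitted isolates look alike with AscI. Failure that follows one pattern across gels suggests a clone that ApaI cannot type, and this one may be the resident he was seeking. He should put them back and cluster all 84 by AscI. One repeat from fresh plugs is enough: if a known ApaI-cutting control digests, while the plugs cut with AscI only, "ApaI non-typeable" becomes part of their pulsotype. He can then reapply the six-month threshold. Because shared failure does not establish identity, he should also sequence early and late representatives.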